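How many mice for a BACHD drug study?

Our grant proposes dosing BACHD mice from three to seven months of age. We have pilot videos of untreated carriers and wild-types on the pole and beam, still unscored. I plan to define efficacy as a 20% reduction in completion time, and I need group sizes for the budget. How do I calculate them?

Change the target first, since it could reward worsening. Although impaired on the rotarod, BACHD mice aged 2 to 12 months can finish ahead of controls, as can young N171-82Q mice. Direction depends on model, age and task, and differs between laboratories, so score your pilot for both time and errors. Make beam slips primary, and define rescue as approaching wild-type values, even if that means slowing down. For 80% power at two-sided 0.05, budget about 16σ²/(fΔ)² mice per group, using each sex's standard deviation σ, genotype gap Δ and expected rescued fraction f.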